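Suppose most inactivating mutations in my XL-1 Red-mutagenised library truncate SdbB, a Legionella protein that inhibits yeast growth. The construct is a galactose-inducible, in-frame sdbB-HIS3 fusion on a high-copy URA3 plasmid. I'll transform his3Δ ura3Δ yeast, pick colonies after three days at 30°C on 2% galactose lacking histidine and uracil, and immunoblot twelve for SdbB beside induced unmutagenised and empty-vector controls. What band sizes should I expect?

I need to work out which mutants survive the plates, because they won't represent the whole library. Unchanged SdbB inhibits growth on galactose. A nonsense or frameshift mutation relieves that inhibition but also stops translation before His3. An inactivating missense change relieves it while preserving His3, so that class should be strongly enriched.

Could leakiness let the commoner truncations through? Yeast needs fairly little His3, and a high-copy galactose-driven construct is strongly expressed, so I take that seriously. However, stop-codon readthrough is usually below roughly 1%, corrective frameshifting is generally rarer, and premature stops also promote decay of the transcript. His3 has no promoter of its own here, and the host deletion cannot revert. To swamp the screen, a sizeable fraction of truncations would have to form good colonies within three days on an already slower carbon source. I think small, slow colonies are likelier, with occasional escapes through a permissive stop or internal initiation. If background proved heavy, I could add a little 3-aminotriazole.

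I therefore expect most or all of the twelve well-grown colonies to show the full-length fusion, at SdbB's own mass plus about 24 kDa for His3 and any linker or tag. That band should comigrate with the induced unmutagenised control, and the empty vector should show no SdbB band. Intensities may vary with mutant stability, and faint lower bands shared with the control would suggest proteolysis. An occasional isolate with only a shorter band could be an escape or an in-frame deletion, which sequencing would distinguish.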